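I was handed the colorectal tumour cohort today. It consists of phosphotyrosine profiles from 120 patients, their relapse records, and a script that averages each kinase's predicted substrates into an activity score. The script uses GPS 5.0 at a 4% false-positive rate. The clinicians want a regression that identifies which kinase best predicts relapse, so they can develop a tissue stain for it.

The stain will target one protein, so my activity scores must distinguish kinases. If two scores average mostly the same sites, the regression will choose between them almost arbitrarily.

That makes the inherited 4% my first concern. It sounds careful, but GPS 5.0 tyrosine lists overlap more there than at 15%. The overlap also crosses families, so I could not even trust the winner's family.

Before touching outcomes, I will get unfiltered proteome scores, keep known phosphotyrosines, and rebuild the lists at 15%, 9% and 4%. For each version I will compute intersection over union for all pairs and count the kinases reaching about 0.5 with another. The lowest count with workable coverage wins, and I expect that to be 15%.

I also want to know whether these scores mainly reflect famous sites. That mechanism is only a hypothesis, so I will plot kinases per site at 4% against database listings, then recompute overlap without the most connected sites.

Kinases that stay entangled will enter the regression as one variable, and the clinicians will get every member's name.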